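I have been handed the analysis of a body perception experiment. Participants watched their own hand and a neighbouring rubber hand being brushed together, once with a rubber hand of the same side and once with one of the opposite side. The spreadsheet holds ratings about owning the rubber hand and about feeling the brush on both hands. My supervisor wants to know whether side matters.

My first impulse is to average everything, but would every item move? With the real hand visible, people can keep feeling both brushes even when a wrong-sided hand feels less like theirs. Averaging in those steady ratings could bury the change I am looking for. So I will score ownership alone, take matching minus opposite for each person, and run a paired t-test. Touch gets its own secondary comparison, especially since the evidence that it stays level is limited. If it remains high, I won't conclude that the control failed.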